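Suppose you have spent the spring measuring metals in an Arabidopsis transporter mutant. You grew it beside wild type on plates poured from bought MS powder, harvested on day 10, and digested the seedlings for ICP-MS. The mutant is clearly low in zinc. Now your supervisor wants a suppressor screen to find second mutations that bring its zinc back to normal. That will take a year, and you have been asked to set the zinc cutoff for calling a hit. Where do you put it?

Before choosing a cutoff, find out what that zinc gap depends on. Bought MS can contain citrate, a chelator that the standard formula lacks. It can be present at 50 µM, which exceeds the medium's 30 µM zinc. Citrate can lower seedling iron and open a zinc gap between otherwise similar genotypes. Your neighbouring wild type cannot correct for this, because it may respond differently.

So make MS from individual salts, divide it, and add 0, 50 and 100 µM citrate, all at pH 5.7. Sow both genotypes on these and on your powder. On day 10, collect at least three pools of about 200 seedlings per combination. Calculate mutant-to-control ratios and test the genotype-by-citrate interaction.

If the ratio holds steady, set your cutoff from the citrate-free values. If the gap needs citrate, you are suppressing a conditional phenotype, so set the cutoff and run the screen at a known citrate concentration. Fix the harvest age too, since gaps can emerge later without citrate. The evidence here is narrow, so let your own plates decide.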